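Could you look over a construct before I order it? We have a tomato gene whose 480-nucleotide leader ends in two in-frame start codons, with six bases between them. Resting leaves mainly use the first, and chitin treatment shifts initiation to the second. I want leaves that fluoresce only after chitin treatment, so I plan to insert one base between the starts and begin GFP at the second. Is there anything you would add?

Built that way, your reporter would probably make untreated leaves look partly elicited. The extra base diverts ribosomes that initiate at the first start, but those that scan past it still make GFP.

Keep the whole leader and your frameshift, and make two more changes together, since either alone may leave a glow. Put a strong plant Kozak context immediately before the first start, adenine-rich with a purine at −3. Then add about 15 nucleotides between the starts, such as five histidine codons. Your gap becomes 6 + 1 + 15 = 22 bases, which is not divisible by three. Check that you have created no extra start codon, and no stop in the first frame before GFP, which could allow reinitiation.

Induction can survive both the stronger start and the loss of the native coding region. The evidence comes from only one leader, so compare this design with frameshift-only, context-only and spacer-only versions under mock and chitin treatment, with in-frame positive controls. Check background by immunoblot, and confirm that GFP rises while its mRNA does not.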